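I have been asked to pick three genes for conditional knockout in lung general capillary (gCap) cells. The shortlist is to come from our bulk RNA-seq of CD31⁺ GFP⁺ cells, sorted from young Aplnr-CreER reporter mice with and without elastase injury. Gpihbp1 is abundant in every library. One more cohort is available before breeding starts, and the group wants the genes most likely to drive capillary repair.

Before I rank anything, I need to know which cells supplied these reads. This driver labels mostly gCap cells, but around 4% of labeled cells in sections sit in veins and arteries, large ones included. Imaging may overlook the smallest vessels, and sort purity is unmeasured. Our libraries are therefore gCap-enriched, and a top hit could simply reflect more venous cells in the injured samples. Gpihbp1 cannot reassure me, since labeled venules express it too.

A year of breeding depends on this, so I will use the remaining cohort as follows.

1. I will take live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets as my parent population.
2. I will try CD157 exclusion to remove venous cells and Kit-high selection to reduce arterioles and remaining venules. Both antibodies need validation. ACKR1 or P-selectin would mostly remove unlabeled venous cells, and CAR4 would remove aerocytes that already lack GFP.
3. I will place boundaries with fluorescence-minus-one controls and pilot-sort the parent, candidate and rejected fractions.
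4. I will measure venous Slc6a2, Bst1 and Amigo2, arterial Gja5, and gCap Aplnr and Kit. My evidence will be depletion of Slc6a2, Amigo2 and Gja5, because I did not sort on them. I will tighten until they stop falling or yield becomes limiting.
5. I will validate separately in injured lungs. Activated gCap cells keep GFP while turning down identity markers, so a Kit-high gate might discard the very cells doing the repair.

If the fractions will not separate, I will request single-cell sequencing and select gCap cells computationally. Only genes whose change holds up within gCap cells go on my shortlist.

The knockouts will need the same care, because Cre will also act in those other vessels. Lats1/2 loss under this driver causes mainly venous lesions, so I will put veins and arteries in the histology plan.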